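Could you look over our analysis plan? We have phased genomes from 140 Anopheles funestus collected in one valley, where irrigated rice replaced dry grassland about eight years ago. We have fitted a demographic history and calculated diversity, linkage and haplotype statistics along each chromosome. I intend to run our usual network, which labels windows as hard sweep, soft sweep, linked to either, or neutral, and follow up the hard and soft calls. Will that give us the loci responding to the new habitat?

It could miss many, because such recent sweeps may not have fixed. Partial hard sweeps resemble the flanks of completed ones, so your network will mostly call them linked, and rarely soft, even when perfectly centered.

Retrain with nine classes, adding partial hard, partial soft and a linked class for each. Simulate about 2,000 examples per class under your history, drawing partial sweeps' final frequencies uniformly from 0.20 to 0.99. Expect to recover most partial hard sweeps at little cost elsewhere. Results vary between labs, so compare both networks' confusion matrices on held-out simulations.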